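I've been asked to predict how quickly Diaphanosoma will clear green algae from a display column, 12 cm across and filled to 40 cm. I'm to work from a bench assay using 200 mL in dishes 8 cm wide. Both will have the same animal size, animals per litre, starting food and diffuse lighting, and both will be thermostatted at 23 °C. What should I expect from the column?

Anyone would wonder about a display warming up, but the thermostat deals with that. My difficulty is that multiplying up a per-animal rate assumes the animal behaves alike in two very differently shaped spaces. A swimmer that sinks has to spend effort on moving upward, and the room it has in each direction may change how it divides its time between travelling and resting.

The dishes hold water half as deep as it is wide, whereas the column is over three times as deep as it is wide. Young Daphnia and Moina slow down and clear less as that ratio rises at equal volume, probably because they encounter less food. I'd therefore suspect that the column will stay green longer than the arithmetic says, and that we might wrongly blame unhealthy stock. But this is another genus, the evidence comes from water only a few centimetres deep, and I can't put a size on the shortfall.

Because depth relative to diameter can change cladoceran grazing itself, I'll label the bench prediction as probably optimistic. Good oxygen readings won't validate it, and I can't repair it with a factor taken from swimming speed. I'll run dishes and column together, repeating until I have about six grazed and six grazer-free runs of each, with equal mixing. Clearance is V × ln(Cc/Cg)/(Nt), from volume, final control and grazed densities, animal number and time. The column's own value will go into the forecast.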